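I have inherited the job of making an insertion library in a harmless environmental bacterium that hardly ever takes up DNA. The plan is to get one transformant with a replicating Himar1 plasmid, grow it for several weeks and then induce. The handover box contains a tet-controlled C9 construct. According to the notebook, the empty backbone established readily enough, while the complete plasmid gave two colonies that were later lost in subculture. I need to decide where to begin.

I am tempted to electroporate more DNA, but that would not explain the lost cultures. If the promoter leaks, C9 could be cutting up its donor and hitting essential genes throughout expansion. With a fractional loss p per generation, I keep (1 − p)^g of the expected yield after g generations, and several weeks gives that loss plenty of time to build.

Had this been a quick expansion on a temperature-sensitive plasmid with no history of failure, I would try C9. Here I need the strongest enzyme that lets the strain last. I will start with E137K, leaving Q131 wild type, and add a theophylline riboswitch beneath the tet control to keep background low. I can always induce a larger culture if I have a living strain.

Colonies alone will not convince me. I will passage them under selection for the entire production schedule next to the empty backbone. I also want strains with only the transposon or only the transposase. If those thrive while mine fades, I will cut translation further or fall back on Q131R alone or the wild-type enzyme. This design holds up in Chlamydia, but I have no evidence for my organism, and my explanation is still an inference.

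Next I will compare no inducer, each inducer and both, since the riboswitch might only act as a brake.

Then I can expand, induce and sequence, with uninduced cells as my baseline. Most transposon reads may come from plasmid, so my measure will be unique chromosomal junctions. I will need a second, independent transformant to tell whether recurring sites are hotspots or early clones.

I will keep pooling separate inductions until the site count plateaus with enough reads behind it. A few dozen sites from a shallow run would only show that the enzyme works.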